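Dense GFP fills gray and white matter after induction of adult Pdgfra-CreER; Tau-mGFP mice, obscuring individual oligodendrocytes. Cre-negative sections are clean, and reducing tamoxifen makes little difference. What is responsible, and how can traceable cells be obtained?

The likeliest cause is the driver and reporter pairing, so check which line you have. The efficient BAC Pdgfra-CreER (Kang) is specific with Rosa26-YFP but can give widespread GFP with Tau-mGFP, even after one tamoxifen dose. The mechanism is uncertain, though recombination in neurons, which express tau strongly, is plausible.

If that is your line, switch to the separate, less efficient Pdgfra-CreERT2 (Rivers), which labels a subset of OPCs and their progeny. Pilot it at days 7 and 30 with vehicle and Cre-negative controls, staining for GFP and PDGFRα to confirm resolvable cells.

Clean Cre-negative sections don't exclude leak, so also examine age-matched, Cre-positive reporter mice never exposed to tamoxifen, housed apart from treated animals.

1. If they show dense GFP, recombination is tamoxifen-independent and no dose change will help.
2. If they are clean, labeling depends on induction. You can try single injections of 10, 25 and 50 mg/kg, collecting at two to three weeks, but don't count on this rescuing the BAC cross.
3. If neurons and long axons are widely labeled, also consider germline or early embryonic recombination. Test ear DNA for the recombined allele and replace any affected breeders.

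For tracing, use sections around 100 µm thick and sparsely myelinated regions such as upper cortex, though even there your existing tissue may be untraceable. Take confocal stacks at about 0.5 µm steps, use Caspr to confirm sheath ends, and exclude truncated cells. In a leaky line, you can measure any resolvable cells, but GFP alone won't establish that a cell formed after induction.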